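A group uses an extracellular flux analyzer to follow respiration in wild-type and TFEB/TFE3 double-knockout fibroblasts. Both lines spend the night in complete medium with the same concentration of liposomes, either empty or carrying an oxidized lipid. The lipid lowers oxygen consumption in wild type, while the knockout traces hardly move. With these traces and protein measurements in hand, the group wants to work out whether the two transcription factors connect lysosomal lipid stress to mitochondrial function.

Measure uptake first, then give each line the dose that produces the same internal load. The reason follows from how a trace arises.

Cells respond to the lipid they contain. In a simple linear approximation, load L = uC, where C is the applied concentration and u describes net accumulation over a fixed time. The response is R = sL = suC, where s is sensitivity. Equal dosing therefore gives:

R(KO)/R(WT) = [s(KO)/s(WT)] × [u(KO)/u(WT)].

This isolates sensitivity only if accumulation is equal. Yet even fed TFEB/TFE3 knockouts can accumulate less dextran and gain no detectable cholesterol from cholesteryl ester liposomes. With u near zero, a fully sensitive cell looks protected. Equal loads require C(KO) = C(WT) × u(WT)/u(KO), but uptake can saturate, so find the doses empirically.

1. On companion plates, vary dose and time, going higher in knockouts. Include matched vehicle and check its toxicity throughout.
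2. Wash and quantify the lipid by mass spectrometry, including early samples before degradation differences matter. L is treated minus vehicle content, each per milligram of protein.
3. Confirm that labeled cargo reaches lysosomes. Image a short pulse of dextran bearing a pH-insensitive dye, using shared settings that keep wild type unsaturated and knockouts above background.
4. Match several loads, changing concentration before duration, since time also shapes respiration. Keep an equal-dose arm.
5. Repeat the flux assay, remeasure load, and fit response = genotype + load + genotype × load where loads overlap. One curve points to delivery, while two support a later role.
6. Without overlap, call the question unresolved and try another delivery route or acute depletion after loading.
7. Check nuclear translocation and target induction in wild type. Rescue alone might merely restore uptake.

Laboratories disagree about the uptake deficit, and this remedy rests on reasoning rather than validation, so establish u in your own lines.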